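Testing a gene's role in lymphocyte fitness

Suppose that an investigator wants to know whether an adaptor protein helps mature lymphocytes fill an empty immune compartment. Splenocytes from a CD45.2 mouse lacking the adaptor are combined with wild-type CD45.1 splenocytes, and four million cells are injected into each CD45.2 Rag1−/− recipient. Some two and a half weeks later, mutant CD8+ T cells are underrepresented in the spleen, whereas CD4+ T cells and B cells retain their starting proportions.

This pattern can appear without any mutation. In such recipients, CD45.1 CD8+ cells may outnumber normal CD45.2 cells by a factor of two to ten. The other lineages escape this bias, so their balance offers no reassurance.

A sound design therefore contains two mixtures in each experiment. One pairs mutant cells with CD45.1 competitors, and the other pairs wild-type CD45.2 littermate cells with those same competitors. Hosts, sex, dose and harvest day are held constant.

Score each lineage in each animal as L = log2[(final CD45.2/CD45.1)/(initial CD45.2/CD45.1)]. Assuming multiplicative effects, the adaptor's contribution is estimated by mean mutant L minus mean littermate L. Block by experiment when calculating the confidence interval. A negative difference indicates impairment, while a positive one indicates an advantage, even if the mutant cells remain a minority.

Exchange the markers to confirm the finding, and measure cell numbers, proliferation and death before inferring altered expansion. Knowledge of the bias is narrow, covering spleens at a single time point, so each laboratory must establish its own baseline.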